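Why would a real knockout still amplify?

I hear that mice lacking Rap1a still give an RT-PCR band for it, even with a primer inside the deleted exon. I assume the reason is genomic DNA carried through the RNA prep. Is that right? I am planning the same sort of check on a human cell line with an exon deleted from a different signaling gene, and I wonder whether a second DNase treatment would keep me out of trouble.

Those mice do give a band, and its source is established: RNA from two retrocopies, reinserted spliced messages that retain both primer sites. More DNase cannot remove it. How widely this affects other genes is unknown, so search human assemblies with your spliced mRNA for intron-lacking matches while choosing primers. If your knockout amplifies and its no-RT control is blank, sequence the product beside wild type, cloning mixed products. Your gene's own sequence means checking for contamination, misgenotyping or incomplete deletion. Finding only a copy's variants means keeping the clone.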